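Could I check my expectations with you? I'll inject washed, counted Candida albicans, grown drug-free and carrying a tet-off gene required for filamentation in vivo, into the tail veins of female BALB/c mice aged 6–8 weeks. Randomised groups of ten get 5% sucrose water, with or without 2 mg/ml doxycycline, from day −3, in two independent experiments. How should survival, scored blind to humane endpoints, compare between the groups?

With a tet-off construct, doxycycline switches the gene off. Three days of dosing means the drug will already be in the tissues when the yeast arrive. They will carry some gene product from drug-free growth, but that should decline as they divide. In the sucrose-only mice, the gene stays on, so the fungus can form hyphae and invade the kidneys, which drives much of the lethality in this model.

Could doxycycline itself change survival, given that only one group gets it? It has some anti-inflammatory activity and alters gut bacteria. However, drinking-water dosing gives blood levels of roughly a few micrograms per millilitre at most, far below those needed to inhibit Candida appreciably, and intravenous infection bypasses the gut. To mislead you, its modest host effects would have to rescue mice from a lethal invasive infection, or kill mice carrying an attenuated strain. Neither is plausible at this routine dose, so I wouldn't expect it to alter the comparison.

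Assuming a normally lethal inoculum, the doxycycline group should survive markedly longer in both experiments. I would expect most sucrose-only mice to reach humane endpoints within roughly one to two weeks, depending on the inoculum, while most or all treated mice remain alive over that period, even though they may still carry yeast in their kidneys.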